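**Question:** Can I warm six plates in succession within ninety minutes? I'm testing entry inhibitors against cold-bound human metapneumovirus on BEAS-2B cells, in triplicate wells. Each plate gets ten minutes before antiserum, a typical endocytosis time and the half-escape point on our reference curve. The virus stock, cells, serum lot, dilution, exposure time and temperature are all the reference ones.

**Best answer:** Your timetable rests on a short interval ended by a neutralizing reagent. Such reagents can remain effective well beyond the expected time of uptake, possibly by interfering with entry in progress. Astrovirus 1, for instance, needs about two hours for half-escape from polyclonal serum, against roughly 43 minutes for half-maximal genome release. Ten minutes there would leave controls too empty to reveal inhibition.

That mistake requires an interval borrowed from a different measurement or system. Yours comes from an escape curve for the same virus, cells and stopping procedure, so any delay due to the serum is already included. Rapid escape is also reasonable for metapneumovirus.

Keep the ten minutes and start plates fifteen minutes apart. The last receives serum at minute 85. Normalize each treatment to its own no-antibody wells as usual.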